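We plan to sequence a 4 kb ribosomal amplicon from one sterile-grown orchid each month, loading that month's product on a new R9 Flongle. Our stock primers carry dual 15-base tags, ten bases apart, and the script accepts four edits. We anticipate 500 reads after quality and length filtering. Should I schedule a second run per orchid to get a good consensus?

With orchids one thinks first of amplifying their fungal partners, but sterile culture excludes those.

The other thing that catches my eye is the wide latitude given to noisy identifiers. Wherever several sources are sorted that way, one can be credited with another's data. In pooled Nanopore amplicons, this probably explains why four edits yields about 2% consensus error when two yields 0.2%, and it would justify stricter matching and more sequencing.

But it takes a second specimen to supply the stray reads, and each of your flow cells sees only one. However mangled its tags, a read cannot come from another month's orchid. Your 500 are real depth, comfortably above the usual target of 100. Leave the script alone, draft and polish normally, and schedule one run each.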